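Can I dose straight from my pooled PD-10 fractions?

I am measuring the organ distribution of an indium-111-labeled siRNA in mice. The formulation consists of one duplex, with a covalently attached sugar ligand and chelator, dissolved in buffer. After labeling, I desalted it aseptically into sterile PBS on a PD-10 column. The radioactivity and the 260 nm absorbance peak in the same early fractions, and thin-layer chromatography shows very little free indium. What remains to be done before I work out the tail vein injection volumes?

Most people would pool the peak, measure its concentration and dose from that, and for your material they would be right.

Desalting needs more suspicion when siRNA is packed with a polycation into particles held together by charge. Those complexes can leave a PD-10 column in PBS as micron-sized clumps, possibly because of resin contact and weakened repulsion in salt. Clumps can lodge in lung capillaries and be mistaken for lung delivery. Such a pool should go through a 0.22 µm PVDF membrane, with the dose calculated from the filtrate.

You have a single dissolved conjugate. There is no polycation and no assembled particle to clump in this way, so follow the ordinary routine.

1. Combine the richest fractions in which absorbance and radioactivity coincide. Leave out the late fractions, which contain small molecules such as unbound label.
2. Confirm that the pool meets your radiochemical purity specification by thin-layer chromatography.
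3. Read its absorbance at 260 nm against PBS and convert this to concentration with your conjugate's extinction coefficient. The column dilutes the sample, so the starting concentration no longer applies.
4. Measure the activity in a known volume and note the time.
5. Calculate injection volume as dose per kilogram × body mass ÷ pool concentration. For example, 0.2 mg/kg for a 0.025 kg mouse at 0.05 mg/mL requires 0.1 mL.
6. Check that this volume is allowed by your animal protocol and contains enough activity to count.
7. Assay each syringe before and after injection, and keep a counting standard so that organ values can be expressed against the activity delivered.

Keep whatever sterility measures your facility normally requires. You do not need to add an aggregate removal step or a particle sizing rehearsal.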